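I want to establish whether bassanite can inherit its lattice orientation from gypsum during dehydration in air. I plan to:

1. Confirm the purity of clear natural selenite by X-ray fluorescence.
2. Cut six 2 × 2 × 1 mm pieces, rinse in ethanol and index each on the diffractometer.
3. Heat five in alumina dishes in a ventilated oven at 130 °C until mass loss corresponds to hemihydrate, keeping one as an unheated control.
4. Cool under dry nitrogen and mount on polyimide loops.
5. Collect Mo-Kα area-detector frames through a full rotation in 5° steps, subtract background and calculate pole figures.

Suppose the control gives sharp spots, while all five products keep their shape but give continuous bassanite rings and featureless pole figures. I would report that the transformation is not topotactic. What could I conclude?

The first question is whether the measurement could hide an inherited orientation. Still frames taken 5° apart can miss sharp reflections, and pieces this thick absorb Mo radiation appreciably. Neither effect turns spots into continuous rings, however, and the control shows that cutting and mounting preserve the lattice. The products would really contain many differently oriented crystallites.

Phase history is less certain. A ventilated oven at 130 °C can produce soluble anhydrite, which readily takes up moisture to become bassanite, so the right mass loss does not prove direct conversion. Those two phases share essentially the same chain framework, though, so that detour alone is unlikely to erase the texture.

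The serious risk is that you observe only the end state of one fairly forceful treatment. Gypsum loses roughly 30% of its solid volume on becoming bassanite, and water must escape from the interior of a millimetre-thick piece. Domains could form in register with the parent, then crack apart and rotate. Trapped water could also promote dissolution and fresh nucleation in unrelated orientations. Either process can preserve the outer shape. Cracking alone would more likely leave arcs than uniform rings, so your result might reflect truly unoriented growth here, but it would not tell you what happens when water escapes gently. All five pieces share this limitation, and the unheated control cannot test it.

I would conclude only that no bulk preferred orientation was detectable in pieces of this size after dehydration at 130 °C. I am fairly confident that calling the transformation non-topotactic risks a false negative, because you are asking whether inheritance can occur at all. Before making that claim, add one experiment: dehydrate a thin, indexed cleavage flake slowly in air on the diffractometer, at the lowest temperature that gives conversion, and collect frames while both phases coexist. Bassanite reflections in a fixed relationship to the surviving gypsum would demonstrate inheritance, whereas rings from the outset would considerably strengthen your negative reading.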